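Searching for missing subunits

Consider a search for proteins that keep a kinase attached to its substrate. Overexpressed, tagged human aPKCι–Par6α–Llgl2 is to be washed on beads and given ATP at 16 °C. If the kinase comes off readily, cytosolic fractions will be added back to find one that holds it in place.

These beads will meet ATP without first meeting ADP. Such complexes fall apart within minutes, yet ADP loading suppresses this with no protein added back, probably by replacing nucleotide lost during isolation. Rapid release is therefore weak evidence for a missing subunit.

Preload with 10 μM ADP and 10 mM MgCl₂, then follow release for 15 minutes in 100 μM ATP, with and without active Cdc42 and Crumbs3 peptide. If the kinase now leaves efficiently only with the regulators, put the fractionation on hold.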